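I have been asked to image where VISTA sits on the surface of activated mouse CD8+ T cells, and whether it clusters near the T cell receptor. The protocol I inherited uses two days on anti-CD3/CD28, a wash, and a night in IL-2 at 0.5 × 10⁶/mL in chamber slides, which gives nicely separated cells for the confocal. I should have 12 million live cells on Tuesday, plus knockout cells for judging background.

The night in the chamber slides worries me. These cells can carry VISTA well after activation, but they lose it from the surface within a day if plated below roughly 3 × 10⁶/mL. I could get beautifully spaced cells with an empty VISTA channel, and wrongly decide that stimulation had switched it off.

So they must stay crowded until staining. Dividing 12 million by 3 × 10⁶ gives me a ceiling of 4 mL, which fills twenty wells of a 96-well plate at 200 µL. The knockouts get identical treatment. If the medium yellows, I will replace part of it without raising the volume. On Wednesday I will stain cold straight from the wells, fix, and only then spread the cells on glass. Any live imaging has to be brief and start right after dilution, since a few hours may cost me signal.

That cutoff rests on one lab's work. Before booking the microscope, I will try 0.5, 1, 2, 3 and 5 × 10⁶/mL and check VISTA and viability before plating and a day later.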